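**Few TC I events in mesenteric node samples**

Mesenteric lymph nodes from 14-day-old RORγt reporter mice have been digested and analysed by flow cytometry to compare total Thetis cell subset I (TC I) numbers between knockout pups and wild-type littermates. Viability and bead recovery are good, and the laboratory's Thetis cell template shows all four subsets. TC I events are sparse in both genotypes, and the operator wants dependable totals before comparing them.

**Likely cause:** Check whether the template requires RORγt signal. TC I are the dimmest subset for RORγt, and this requirement excludes about two-fifths to one-half of them in these nodes. Acquiring more events will not correct that bias.

**Remedy:** Rebuild the TC I hierarchy with no reporter gate at any level.

1. Gate viable singlets, followed by CD45+ events.
2. Dump Siglec-F-high cells and cells bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C.
3. Reject CXCR6+ events to clear out lymphoid tissue inducer cells.
4. Draw an MHCII-high region, using back-gated reporter-positive TC I as a landmark.
5. Set the NCAM1 cutoff from a fluorescence-minus-one tube. This distinguishes TC I from conventional dendritic cells. Accept all NCAM1+ events, including those with no reporter fluorescence.
6. Multiply the event count by beads added, divide by beads acquired, and divide again by the fraction of the sample stained.

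**Verification:** Overlay the final population with its counterpart from a non-reporter mouse. In wild-type pups, a little over half should typically exceed background. A value near 100% points to an inherited RORγt gate. AIRE expression in the negative portion is supporting evidence of identity, and sequencing sorted cells gives firmer confirmation.

**Fixes to avoid:** RORγt-Cre lineage tracing fails to mark most of the excluded cells, and intracellular RORγt staining probably has too little protein to detect. PRDM16 is weak or absent in TC I, CD11c is inconsistent, and AIRE alone also picks up TC III. Multiplying the old count by two is unsafe because the knockout may affect RORγt expression itself.

**Reporting and scope:** List each animal's total with both reporter fractions. Label any conventionally gated figure "RORγt+ TC I". The old template remains suitable for TC II–IV. The size of the loss is known for only one reporter in two-week mesenteric nodes, so confirm cell identity before extending this gate to other ages, tissues or inflamed animals.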